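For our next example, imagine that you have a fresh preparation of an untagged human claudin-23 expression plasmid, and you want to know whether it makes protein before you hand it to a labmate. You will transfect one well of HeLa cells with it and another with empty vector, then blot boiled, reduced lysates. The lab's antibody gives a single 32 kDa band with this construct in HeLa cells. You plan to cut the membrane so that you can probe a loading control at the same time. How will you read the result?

You will look at 32 kDa, just as you planned. The position of a claudin becomes a question when you use a transfected control to locate the protein that some other cell makes from its own gene. That endogenous protein can run far above the predicted mass, and then you need the whole lane and a knockdown to find it. But look at what is in our tubes. The transfected HeLa cells are themselves the sample, and we know where their claudin-23 runs with this antibody.

So let us go through the ordinary procedure. First, harvest both wells at your usual time after transfection, and lyse them in RIPA buffer with protease and phosphatase inhibitors. Clear the lysates and measure their protein concentrations.

Second, add LDS sample buffer with 100 mM DTT and heat at 100 °C for 10 minutes. Load 20 μg of each lysate beside a prestained ladder, run the gel, and transfer.

Third, cut the membrane. Choose a loading control that sits comfortably away from your target. Vinculin, at well over 100 kDa, lets you cut near the 70 kDa marker with plenty of room on either side. Block both pieces, and put the lower one in claudin-23 antibody and the upper one in vinculin antibody. Wash, add the appropriate secondary antibodies, wash again, and take an exposure that is not saturated.

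Finally, compare the two lanes. The vinculin bands should be similar, which tells you that you loaded similar amounts. Then look for a clear band at 32 kDa in the plasmid lane, with no corresponding signal in the empty-vector lane. When you see that, conclude that the plasmid expresses claudin-23, put the image in your notebook, and give your labmate the tube.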